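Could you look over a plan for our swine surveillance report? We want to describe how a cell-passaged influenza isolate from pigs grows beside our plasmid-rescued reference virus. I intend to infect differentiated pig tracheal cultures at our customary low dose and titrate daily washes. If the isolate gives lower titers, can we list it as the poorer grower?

That listing could blame the strain for a shortfall peculiar to one dose. In human nasal cultures, a passaged isolate can trail a rescued virus at 0.01 and 0.1 TCID50 per cell yet equal it at 0.001. Defective interfering particles in the stock are the leading explanation, ahead of other stock material or a dose-sensitive genetic difference. Pig cultures may behave similarly, so run all three doses in triplicate, basing the comparison on 0.001. If only higher doses show a gap, withhold the label until you have compared your stock with an independently prepared, sequence-matched one there and at 0.001.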